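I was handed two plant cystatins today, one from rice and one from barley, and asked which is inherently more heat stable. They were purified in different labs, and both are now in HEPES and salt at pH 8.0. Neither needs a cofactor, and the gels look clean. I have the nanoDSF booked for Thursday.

I should melt each protein with and without Chelex treatment before ranking them. Either could have picked up stabilizing zinc despite not being a metalloprotein, so direct melts might just rank the labs' contamination. I'll give the buffer and half of each stock an hour with pH-equilibrated resin at 50 mg/mL, remove it, and run triplicates at matched pH and concentration. I can't predict the effect. If Tm(untreated) − Tm(treated) clearly exceeds scatter, I'll confirm with EDTA and metal add-back. My ranking will use the treated values.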